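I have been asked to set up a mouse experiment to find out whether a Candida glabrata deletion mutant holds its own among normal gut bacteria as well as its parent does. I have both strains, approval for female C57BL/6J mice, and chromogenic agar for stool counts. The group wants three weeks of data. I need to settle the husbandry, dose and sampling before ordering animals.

My first thought was to add antibiotics for strong counts, but even one drug would disturb the competitors I care about and could hide the defect. I'll use standard chow and plain water from arrival, without immunosuppression.

Will the parent persist that way? It can, at roughly 10³ CFU/g of cecum, but that evidence comes from one facility. Mice elsewhere can clear similar doses within a week, and nobody knows why. So I need a wild-type pilot across several cages.

I'll gavage acclimated eight-week-olds once with 10⁸ cells, house saline controls separately, and plate weighed stool on days 1, 3, 7, 10, 14, 17 and 21, adding the cecum at the end.

CFU/g is colonies × dilution factor × homogenate volume ÷ (plated volume × grams sampled). I expect only a handful of colonies, so undiluted plates are essential.

I'll proceed if most mice plateau and finish positive while controls stay negative. Otherwise I'll check viability and sensitivity, knowing clearance may be real. For the mutant, I'll report the fraction positive beside log CFU/g.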